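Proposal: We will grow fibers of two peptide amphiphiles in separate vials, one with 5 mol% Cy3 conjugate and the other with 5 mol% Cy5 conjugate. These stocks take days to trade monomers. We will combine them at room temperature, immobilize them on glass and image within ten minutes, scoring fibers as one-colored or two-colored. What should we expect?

Review: Giving each component a fixed dye raises a familiar question, because an attached group can change which neighbors a molecule favors. In co-assembled amphiphiles, exchanging Cy3 and Cy5 can shift correlation scores enough to spoil a ranking of mixing.

That trouble requires monomers with an opportunity to choose neighbors, and a conclusion resting on degrees of mixing. These fibers form apart and meet for minutes, whereas exchange takes days. You need only recognize separate fibers, which imaging does well.

Expect predominantly Cy3-only and Cy5-only fibers, with apparent overlap where they cross or bundle. Keep the single dye assignment, score isolated fibers, and report the fraction in each class.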